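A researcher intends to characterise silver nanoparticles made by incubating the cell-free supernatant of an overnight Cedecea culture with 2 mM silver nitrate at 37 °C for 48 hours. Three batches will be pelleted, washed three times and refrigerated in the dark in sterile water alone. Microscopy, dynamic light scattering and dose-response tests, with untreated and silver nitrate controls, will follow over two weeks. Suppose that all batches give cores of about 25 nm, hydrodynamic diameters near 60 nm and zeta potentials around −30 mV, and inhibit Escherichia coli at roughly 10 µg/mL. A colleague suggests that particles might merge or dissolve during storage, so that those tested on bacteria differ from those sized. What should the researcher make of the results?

It helps to compare the speed of each process with your two weeks of storage. At an illustrative 100 µg/mL, 25 nm silver particles number roughly 10¹² per mL and would each meet a neighbour within about a second. If they stuck readily, you would see clumps almost immediately. A diameter near 60 nm and a potential of −30 mV instead suggest a protective, charged biomolecular coat, and pure water provides little salt to screen it. The gap between 25 and 60 nm fits that coat plus light scattering's bias towards larger particles.

Dissolution needs oxygen and protons. There is enough oxygen, roughly 0.3 mM, but coated particles in cold, unbuffered water react slowly, plausibly losing a few percent over this period. Even a 10% mass loss only shrinks a core to 24 nm, and reaching 20 nm would take about half its silver. Released ions could add some potency, but a day in warm broth is likely to supply ions anyway.

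You can reasonably take the results as showing reproducible, colloidally stable particles with 25 nm cores that inhibit E. coli at roughly 10 µg/mL, probably largely through ion release. Storage is unlikely to change that reading, and repeating the light scattering and measuring ultrafiltrate silver on the last day would answer your colleague directly.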